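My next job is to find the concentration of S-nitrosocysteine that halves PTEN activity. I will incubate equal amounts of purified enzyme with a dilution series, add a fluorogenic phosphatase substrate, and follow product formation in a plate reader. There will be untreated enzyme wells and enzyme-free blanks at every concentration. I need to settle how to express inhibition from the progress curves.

The usual approach is to divide the treated signal by a reference, and its flaw in PTEN oxidation work appears when that reference is the sum of two immunoblot bands. In rat smooth muscle cells given this same reagent, at least one monoclonal detects the oxidized form poorly. The sum shrinks and oxidation is underestimated. For a blot, I would compare lysates with and without DTT before trusting the ratio.

Does any of that reach my assay? I am measuring fluorescent product from a fixed amount of enzyme. There is no antibody and no transfer, so it makes no difference whether the blot problem comes from a hidden epitope or from complexes that smear or transfer badly. Enzyme that stops working lowers the rate, which is exactly what I want to measure, and my reference sits in separate untreated wells.

I will go ahead as usual. I will take initial slopes, subtract the matching blanks, calculate inhibition as 1 − (treated rate/untreated rate), and fit the curve to find the concentration giving half the activity.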